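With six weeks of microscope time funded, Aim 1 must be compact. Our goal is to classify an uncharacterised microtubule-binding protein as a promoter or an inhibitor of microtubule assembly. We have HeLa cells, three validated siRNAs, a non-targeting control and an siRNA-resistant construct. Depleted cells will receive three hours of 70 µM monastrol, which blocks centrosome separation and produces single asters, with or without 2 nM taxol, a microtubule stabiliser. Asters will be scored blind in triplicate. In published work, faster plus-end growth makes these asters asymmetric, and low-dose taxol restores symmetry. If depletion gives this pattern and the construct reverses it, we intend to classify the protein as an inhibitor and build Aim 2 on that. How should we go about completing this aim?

Faster plus-end growth makes asters asymmetric, but does an asymmetric aster imply faster growth? The classification depends on that reverse step, so I need to consider what else depletion could change.

Could off-target silencing or transfection stress be responsible? Three siRNAs, a non-targeting control and a resistant construct make that unlikely. Could monastrol or biased scoring create the difference? Both groups receive the same drug exposure and scoring is blind, so I can dismiss those too. I would trust that the phenotype belongs to this protein.

But what does it say about the protein's activity? An aster's shape reflects microtubule length, number, chromosome attachment and pulling at the cortex. Losing an inhibitor could produce long microtubules that push the pole off centre. Losing a promoter could leave sparse or unstable microtubules whose forces balance poorly, also giving a lopsided aster. The construct would reverse either defect.

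Would taxol separate those possibilities? At low doses it suppresses both growth and shortening. It could therefore restore symmetry by restraining excessive growth or by stabilising microtubules that have lost a supporting factor. The whole expected pattern could appear with either class of protein, and further replicates would not resolve that, though reports conflict on whether depleting a promoter really produces it. The distinguishing quantity is growth speed itself, which can be measured by tracking fluorescent EB3 at growing plus ends. Short movies from a few dozen cells per condition should fit within six weeks.

I would make live EB3 tracking in monastrol-treated cells the deciding experiment, comparing control, depleted and rescued cells in triplicate at similar, low reporter expression, with aster scoring as supporting evidence. Faster growth after depletion, reversed by the construct, would support an inhibitor, slower growth would support a promoter, and no change would leave the protein unclassified. I cannot predict which will occur, but I am fairly sure that asters alone carry a real risk of building Aim 2 on the wrong label.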